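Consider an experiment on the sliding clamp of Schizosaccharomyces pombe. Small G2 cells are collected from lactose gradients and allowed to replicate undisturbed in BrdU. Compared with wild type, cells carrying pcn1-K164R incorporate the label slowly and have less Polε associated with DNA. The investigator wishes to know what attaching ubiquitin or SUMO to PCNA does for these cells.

Concluding that modification speeds replication and retains Polε would mistake a probably weakened clamp for an unmodified one. Ligase deletions distinguish the two: bulk synthesis stays nearly normal in rad18Δ, and Polε binding persists in both rad18Δ and pli1Δ. Because the literature is divided, test these strains yourself. Ascribe a phenotype to ubiquitylation only when it appears in rad18Δ and K164R and is no stronger in their double mutant. The real consequences, best studied in rad18Δ, are modest: late regions replicate later, less PCNA stays loaded, and single-stranded gaps increase.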